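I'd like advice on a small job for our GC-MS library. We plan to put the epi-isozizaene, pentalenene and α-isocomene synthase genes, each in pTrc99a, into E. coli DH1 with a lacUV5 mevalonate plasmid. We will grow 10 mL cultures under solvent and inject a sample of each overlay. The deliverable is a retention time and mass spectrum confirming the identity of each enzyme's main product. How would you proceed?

The amount of sesquiterpene in an overlay depends on how the synthase is expressed as well as on which synthase it is. With a lacUV5 mevalonate pathway, your two Streptomyces enzymes make around a third as much from pTrc99a as from pBbE7a in a host with T7 polymerase. That is a serious loss when the aim is high titre.

Your deliverable, however, is product identity. The trc constructs make enough to identify the products of all three synthases, and a taller peak would give you the same retention time and spectrum. Recloning and changing host would add work without changing your answer.

Transform DH1 as you intended, and include a culture with empty pTrc99a to show the background peaks. Induce with IPTG, grow under decane and run the diluted overlays on the GC-MS with a solvent blank. Find the main peak that is absent from the empty-vector sample, then compare its spectrum and retention index with reference data or an authentic standard. Use your pTrc99a constructs as they are.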